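A molecule can be abundant and still escape detection if the part that a reagent must touch is covered.

Cell biologists see this when they measure surface proteins by coupling biotin to outward-facing lysines. The mouse channel protein TMC1 gives little signal even when delivered to the surface, probably because its lysines are pressed against the membrane or paired with opposite charges.

Biochemists see it when a soluble protein bearing a positively charged peptide fails to stick to nickel resin. Its histidine tag is present but possibly tucked away, and a long treatment with the detergent sarkosyl improves recovery.

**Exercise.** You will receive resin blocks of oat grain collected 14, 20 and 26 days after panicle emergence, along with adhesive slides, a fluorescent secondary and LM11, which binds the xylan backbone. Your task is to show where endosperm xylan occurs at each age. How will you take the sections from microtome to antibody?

**Solution.** Detection depends on contact with one feature, so uneven access can masquerade as uneven distribution. The backbone is the equivalent of the lysines or tag, and its side groups and neighboring polymers are the cover. Untreated sections will make xylan seem to arrive late, and only in the aleurone.

Which treatment works has to be learned for each material. In 26-day oat, arabinofuranosidase leaves three or four subaleurone layers almost unlabeled, whereas NaOH reveals them strongly, probably by deacetylation.

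Begin with 2 M urea for 30 minutes and wash thoroughly. Pilot NaOH from 0.1 M for 30–60 minutes, giving adjacent sections enzyme or buffer instead. Wash until neutral, block in 1% BSA and add LM11. Repeat the comparison at every age, taking the 26-day map from the alkali series and reading both treatments together in younger grain, where arabinose can be the cover.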